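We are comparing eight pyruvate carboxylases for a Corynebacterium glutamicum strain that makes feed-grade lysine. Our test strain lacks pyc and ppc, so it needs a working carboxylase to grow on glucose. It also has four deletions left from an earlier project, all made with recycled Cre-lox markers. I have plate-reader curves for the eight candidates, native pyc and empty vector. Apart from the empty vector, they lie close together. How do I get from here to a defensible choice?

Find out first whether native pyc brings your test strain anywhere near wild-type growth. If an unrelated defect limits the strain, every adequate carboxylase will stop at that limit. Your positive control will stop there too, making a mediocre enzyme look just as good. Extra replicates cannot fix that.

1. Grow the wild-type parent, the host with empty vector and the host with native pyc in the same glucose medium. Fit µ as the slope of ln(OD) against time during exponential growth. Calculate recovery as µ(native rescue)/µ(wild type).

2. Review the construction records while those cultures grow. Repeated Cre-lox recycling can rearrange a chromosome even when every intended deletion checks out. With your strain's history, begin rebuilding now if editing is routine.

3. Read recovery together with the spread of rates. Recovery around a third, with dissimilar enzymes tied, points to a ceiling. There is no fixed cutoff, because plasmid burden, expression and the other intended deletions can also cost growth. A host that recovers well and separates strong from weak enzymes can stay.

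4. If the host is suspect, delete only pyc and ppc in a healthy parent, preferably your production background, using a scarless method. Maintain it on a permissive medium and cure the editing plasmids. Repairing one suspected fault in the old strain may leave the real limitation untouched.

5. Repeat the three controls, then test all eight candidates. Do not carry over a shortlist, since the old order may be noise. If rates still cluster, assay carboxylase activity to learn whether the enzymes are alike or growth is insensitive to their differences.

6. Measure lysine yield and by-products before deciding, because the fastest grower need not produce best.

The evidence for this approach is limited and comes from yeast, so check it by running the same plasmids in both hosts. Confirm your finalists at production copy number too, as their order may change.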